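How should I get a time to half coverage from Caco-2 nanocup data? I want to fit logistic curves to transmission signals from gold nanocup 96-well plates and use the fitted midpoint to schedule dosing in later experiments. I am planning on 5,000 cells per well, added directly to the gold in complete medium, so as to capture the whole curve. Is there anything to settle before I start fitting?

A fit to that run could hand you a precise-looking midpoint that the data barely support. At 5,000 cells per well, Caco-2 signals are sparse, and a weak trace with no clear plateau constrains a logistic curve poorly. Bare gold also gives less attachment and signal than polyethyleneimine (PEI), so improve the culture first.

Treat wells and blanks with 50 µL of PEI (100 µg/mL) for two hours at 37°C. Follow with two sterile water washes, because leftover PEI is toxic, and seed 20,000 cells in 100 µL. Read every 15 minutes and image hourly until the plateau, at around 72 hours. Fit the blank-corrected trace, and use the images to see whether its midpoint really corresponds to half coverage.

Not every lab sees the same benefit, so put triplicate bare wells on plate one, and keep PEI if it increases signal and coverage over 48 hours with viable cells. Its influence on drug responses remains unsettled, so retain some uncoated wells when dosing. Then take your schedule from the surface and density you will actually use.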